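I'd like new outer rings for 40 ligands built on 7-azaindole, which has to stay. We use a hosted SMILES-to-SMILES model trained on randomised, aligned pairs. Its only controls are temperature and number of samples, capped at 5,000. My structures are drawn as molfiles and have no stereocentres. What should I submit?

You have no explicit way to mark what must stay, but any linear notation puts something first, and that acts as a hint. These models tend to carry early tokens through unchanged, probably because aligned training pairs so often agree at the outset.

If your converter starts at an outer ring, the hint is backwards. Expect more damaged azaindoles and fewer of the ring swaps you want.

Submit strings that begin with the azaindole. In RDKit, repeatedly scramble the numbering with RenumberAtoms and write with canonical=False, then compare your core match with _smilesAtomOutputOrder. Choose one string per ligand that opens in the core and finishes it with the least interruption. This needs no access to the decoder. Set the temperature to 1.2 and request all 5,000 samples. As the evidence is limited, send a few ligands in canonical form too, and check that the core-first versions keep the azaindole more often and find more of your known scaffolds.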